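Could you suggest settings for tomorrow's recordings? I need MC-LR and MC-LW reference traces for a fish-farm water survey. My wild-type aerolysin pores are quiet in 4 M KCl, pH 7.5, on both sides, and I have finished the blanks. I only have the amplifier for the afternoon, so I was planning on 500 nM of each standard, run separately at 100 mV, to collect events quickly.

Use about 50 nM MC-LR and no more than 25 nM MC-LW, and record both at 160 mV. Loading 500 nM is likely to cost you time. Capture by aerolysin is already efficient and release is slow, particularly for MC-LW at 100 mv. Surplus peptide gives double-level blockades that obscure identity and often jam the pore. The precise ceiling is uncertain, so watch the live current. If counts are low and you see steps or sticking, dilute and confirm the voltage. If each dip has one level and recovers, keep recording, however slow it feels.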